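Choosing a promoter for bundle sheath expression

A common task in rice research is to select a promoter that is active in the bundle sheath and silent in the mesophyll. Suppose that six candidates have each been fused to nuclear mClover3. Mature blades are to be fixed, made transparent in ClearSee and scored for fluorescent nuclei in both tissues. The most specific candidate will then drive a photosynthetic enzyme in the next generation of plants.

A rushed ranking could call a leaky promoter specific, because underfixed mClover3 fades in ClearSee and faint mesophyll nuclei would probably vanish first. The 1.5-hour fixation that serves mTurquoise2, mKOκ and tdTomato is insufficient here. Scrape the adaxial face, then give three hours in 4% formaldehyde with 0.1% Silwet L-77 under vacuum, releasing and restoring it five times at the outset and every quarter hour thereafter. The extent of loss is unknown, so compare shallow nuclei in live and cleared pieces of one positive blade before ranking candidates.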